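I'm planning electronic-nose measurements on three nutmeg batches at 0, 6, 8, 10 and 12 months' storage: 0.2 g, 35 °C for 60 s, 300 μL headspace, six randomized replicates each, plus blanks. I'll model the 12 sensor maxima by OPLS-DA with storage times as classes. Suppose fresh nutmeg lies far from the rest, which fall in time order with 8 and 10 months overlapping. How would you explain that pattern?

If my explanation turned out wrong despite clean blanks and tight replicates, where would I look? I'd first suspect OPLS-DA, since it is given the labels and searches for separation. But I have about 90 measurements, from 15 batch and time combinations, against only 12 correlated sensors, which leaves limited room to manufacture a large gap. The classes also carry no ordering, so chance fitting would not readily arrange them chronologically. Overfitting could sharpen small boundaries, but it is unlikely to create this pattern. I'd expect the same outline in PCA and when predicting a held-out batch.

The step my controls see least well is comparing measurements across dates. If each age is run in a separate session, randomizing within sessions cannot remove sensor drift, and blanks check the baseline rather than sensitivity. However, drift would have to rival the change in the nutmeg's headspace. Nutmeg is rich in volatile oil, and I'd expect months of ordinary storage to change that considerably, so drift seems likelier to shift the closely spaced later groups than to explain the main separation. A reproducible terpene standard in each session would measure it.

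At 35 °C for 60 seconds, I'm mostly sampling the most volatile constituents, such as sabinene, the pinenes and limonene. These are readily lost during storage, while slower oxidation and the relative enrichment of less volatile compounds further alter the mixture.

I'd therefore read the pattern as real, progressive aroma change. Fresh nutmeg stands apart because early volatile loss is fastest and because its first interval is six months, against two for the others. Later changes continue in order but are smaller, with the difference between 8 and 10 months falling within batch and measurement variation. That overlap doesn't establish a chemical plateau, and identifying the compounds responsible would take GC-MS.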